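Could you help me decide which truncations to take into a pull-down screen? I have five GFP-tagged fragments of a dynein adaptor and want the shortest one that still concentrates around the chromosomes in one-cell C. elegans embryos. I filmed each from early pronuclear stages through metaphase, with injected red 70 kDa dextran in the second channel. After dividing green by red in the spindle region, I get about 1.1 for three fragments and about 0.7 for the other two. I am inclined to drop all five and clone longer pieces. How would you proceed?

Keep all five until you have replaced the reference. Dextran itself accumulates in the spindle region of these embryos after nuclear envelope breakdown, and a reference enriched f-fold makes your ratio f-fold too low. If yours were enriched 1.5-fold, your 1.1 would really be about 1.65, and your 0.7 about one. You could be discarding three working fragments.

Plot your existing channels separately for a provisional ranking, and then repeat the measurement as follows.

1. Switch to nonreactive, rhodamine-labeled polyethylene glycol (PEG), which enters without accumulating. Another dextran is unlikely to help, because different sizes build up with similar timing. PEG is bulky for its mass, so try 20–40 kDa for a 70 kDa fusion.
2. Inject the gonad, wait at least three hours, and confirm that intact pronuclei exclude it.
3. Image PEG alone. Its spindle-to-cytoplasm ratio should settle near one, matching the final level of free GFP in separate embryos. If it clearly overshoots, change the dye or polymer.
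4. Film each fragment with PEG, align the movies by tracer entry, and measure mean spindle intensity, S(t), with centrosomes masked.
5. For each channel, calculate N(t) = S(t)/B, where B is mean embryo intensity before pronuclear growth. If those frames are missing, use concurrent cytoplasm for both channels.
6. Plot both curves. Once PEG plateaus, calculate E(t) = N_fragment(t)/N_PEG(t), watching for a peak around two to four minutes after breakdown. Report N too, and recheck the tracer if N and E differ much.

Take forward the shortest fragment whose E is reproducibly above one. That shows enrichment beyond passive entry, although it does not establish specific binding.

Do not skip step 3. Evidence for the difference between the polymers is limited, its mechanism is unknown, and the PEG size and division are reasoned choices that have not been validated.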